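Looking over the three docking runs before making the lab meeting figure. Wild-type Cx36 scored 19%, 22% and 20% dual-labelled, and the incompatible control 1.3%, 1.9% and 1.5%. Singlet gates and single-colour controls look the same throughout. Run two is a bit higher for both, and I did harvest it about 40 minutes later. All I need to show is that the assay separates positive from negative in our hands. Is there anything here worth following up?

No, there's nothing here that needs following up, so go ahead and make the figure. Wild-type Cx36 averages about 20% and the incompatible control about 1.6%, with more than an elevenfold difference in every run. Your lowest positive is ten times your highest negative, and the gates and single-colour controls are consistent. The assay clearly separates the two in your hands.

Run two is within ordinary variation for this kind of experiment. The later harvest could have contributed, but so could a small difference in transfection efficiency or cell density, and none of those would change your conclusion. Put the timing in your notebook and keep the run in with the others.

For the figure, plot percent dual-labelled cells on a linear axis starting at zero, showing all three points for each condition and a short line at the mean. Give each run its own symbol so people can match positives to their controls. If you want numbers on the slide, the means and standard deviations are 20.3 ± 1.5% and 1.6 ± 0.3%. You don't need a significance test to make this point.

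Beside that, put one representative flow plot per condition, with identical axes and gates, since people usually want to see where the dual-labelled population sits. Run three is the natural choice because it is closest to both means. State which parent population the percentages refer to, and use a caption such as "Wild-type Cx36 gave about 13-fold more dual-labelled cells than the incompatible control across three runs."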